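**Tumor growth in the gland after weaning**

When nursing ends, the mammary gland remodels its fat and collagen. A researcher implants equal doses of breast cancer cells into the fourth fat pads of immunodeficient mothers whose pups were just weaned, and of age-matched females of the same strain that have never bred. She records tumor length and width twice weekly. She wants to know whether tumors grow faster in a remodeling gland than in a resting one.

A host effect can be visible at one implantation site and hidden at another, so general claims about hosts need both flank and fat pad groups. This question, however, concerns growth within the mammary gland itself, and the fat pad alone is appropriate. Calculate volume as length × width²/2. Model its logarithm against reproductive group, time and their interaction, with mouse as a random effect. The interaction estimates the difference in growth rate. Report it with its confidence interval as a finding about the gland at this dose and over this period.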